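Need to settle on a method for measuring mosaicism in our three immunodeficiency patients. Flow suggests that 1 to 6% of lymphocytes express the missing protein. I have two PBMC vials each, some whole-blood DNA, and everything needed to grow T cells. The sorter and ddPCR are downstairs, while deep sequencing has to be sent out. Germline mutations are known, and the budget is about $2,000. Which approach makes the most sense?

I would sort the protein-positive and negative cells straight from one thawed vial, then send both for amplicon deep sequencing. Flow gives you the frequency, and sequencing identifies the change behind it. Starting with ddPCR is risky because a probe for the germline site can miss second-site rescue. I would also skip expansion, since revertants can be enriched or lost in culture.

1. Rehearse on healthy PBMCs. If the protein is intracellular, check that your fixed cells yield amplifiable DNA after crosslink reversal.
2. Thaw one vial per patient with DNase and stain for viability, CD3, CD4, CD8, CD19, CD56 and your protein. Record the positive percentage in each lineage, as reversion is often confined to one.
3. Sort positives and lineage-matched negatives, and check purity. Five million viable lymphocytes should contain 50,000 to 300,000 positives. Expect to recover about half, which is ample for a low-input DNA kit.
4. Amplify across each germline mutation with a high-fidelity polymerase, using both fractions, whole-blood DNA and a healthy control for background errors. Aim for 20 to 30 ng per reaction and at least 10,000 reads. Input limits sensitivity, as 1 ng holds only about 300 gene copies.
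5. Compare the fractions. Correction of one allele should give about 50% wild-type reads in pure positives for a homozygous mutation, and nearly 100% at the corrected site in a hemizygous or compound heterozygous patient.
6. If nothing differs, sequence the remaining exons and splice junctions, or cDNA from the second vial. Also consider leaky expression.

Pooled amplicons should fit your budget, but get a quote first. Sanger sequencing of the positives is a cheaper first look when one revertant dominates, although it can miss a mixture.

Once you know the change, ddPCR is the better tool for following it over time. The exception is true back mutation in a compound heterozygote, where the other allele's wild-type signal swamps a small increase in unsorted blood.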